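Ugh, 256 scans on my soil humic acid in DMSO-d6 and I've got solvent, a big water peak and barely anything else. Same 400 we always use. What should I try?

Most likely very little dissolved, and I would switch to dilute NaOD in D2O. First centrifuge your sample. Pale liquid over a large pellet points to solubility, while very dark liquid points to water or broadening.

1. For poor solubility, dissolve 10 to 20 mg in 0.6 mL of about 0.1 M NaOD, adding more base if needed. Centrifuge, flush with nitrogen and run promptly, because alkali encourages oxidation. You will lose exchangeable protons.

2. Water may be limiting the receiver gain and dwarfing your signals. Dry the solid under vacuum overnight and use a fresh DMSO-d6 ampoule. In either solvent, suppress the water, reset the gain and collect about 1,000 scans with a 2 second delay.

3. Bound iron may be broadening the signals, especially if ash is high or the solvent line stays wide after shimming. Pass a dilute alkaline solution through acid-form cation exchange resin, then freeze-dry.

Before remaking anything, reprocess with 10 to 20 Hz line broadening, turn off automatic baseline correction and expand vertically. Humic acid gives broad humps around 0.5 to 4.5 and 6 to 8.5 ppm, which software can flatten.

If it still gives little, solid-state carbon-13 CP-MAS on 50 to 100 mg avoids the solubility problem.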